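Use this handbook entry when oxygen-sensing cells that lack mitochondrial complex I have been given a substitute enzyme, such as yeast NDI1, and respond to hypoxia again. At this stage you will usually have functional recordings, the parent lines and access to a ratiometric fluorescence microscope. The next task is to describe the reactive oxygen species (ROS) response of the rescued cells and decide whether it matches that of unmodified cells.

1. Find out which side of the inner membrane the substitute faces, and send roGFP there. For NDI1, this is the matrix. This choice matters most, because an enzyme can bring a response back while moving its source. In glomus cells, hypoxia raises intermembrane space ROS with either complex I or NDI1, so that compartment looks reassuring. Matrix ROS, however, normally falls and with NDI1 rises. Reduced ubiquinone probably builds up and stalls NDI1, which leaks electrons inward. The resulting peroxide may then spread outward and imitate the native signal.

2. Remove any GFP reporter coexpressed with the enzyme, because its light distorts the probe ratio.

3. Set up wild type, knockout, knockout with the enzyme and wild type with the enzyme. Treat the last as an experimental group, since NDI1 reverses the matrix response even when complex I is intact.

4. Follow each cell without interruption before, during and after hypoxia, near 15 mmHg for glomus cells. Each cell then provides its own reference.

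5. Subtract background and form the excitation ratio R = F400/F484. Calculate ΔR = R(hypoxia) − R(baseline), where positive means oxidation. Read it before reoxygenation, which can itself alter ROS.

6. Check that the ratio recovers, then apply 0.1 mM hydrogen peroxide. These checks expose drift and unresponsive probes.

7. Compare the sign of ΔR among groups, using pilot recordings to estimate size and scatter. A reversible matrix increase seen only with the substitute indicates rescue with altered ROS compartmentalization.

8. Identify the working enzyme with NADH autofluorescence and 1 µM rotenone. In wild type, rotenone raises NADH and prevents any further hypoxic increase. With NDI1, it does little, and the hypoxic increase persists. Expect faster NADH kinetics in rescued cells too.

Because NADH signaling also returns, these results cannot prove that ROS drives the rescue. The evidence is narrow and glomus mitochondria are unusually oxygen-sensitive, so determine the direction anew for other cells, other enzymes or chronic hypoxia.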